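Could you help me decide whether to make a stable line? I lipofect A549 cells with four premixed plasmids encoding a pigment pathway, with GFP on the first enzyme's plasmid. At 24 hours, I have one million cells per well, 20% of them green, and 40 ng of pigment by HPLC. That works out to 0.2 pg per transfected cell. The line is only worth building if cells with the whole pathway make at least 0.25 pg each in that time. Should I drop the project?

Don't drop it yet, because your denominator probably includes many cells lacking an enzyme. Despite abundant plasmid uptake, perhaps only a third of expressing cells express all four, and more DNA is unlikely to change that.

For a provisional correction, use complete fraction = green fraction × c/[c + q(1−c)]. Here c is the all-positive share of expressing cells, and q is the share of partial cells that are green, between 1/4 and 3/4 for similarly behaving plasmids. With c at one third, you have about 80,000-130,000 complete cells. If only those make pigment, each makes roughly 0.3-0.5 pg, which clears your cutoff.

That estimate borrows a thinly supported c, so measure before committing:

1. Give each plasmid its own reporter, avoiding any pigment fluorescence.
2. Compensate with single-plasmid transfections, and set each threshold with a mix lacking that plasmid.
3. Sort live singlets into all-positive, partial and negative pools, and check purity.
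4. Measure pigment per cell in each pool.

Base your decision on the all-positive pool, remembering that stable expression levels may differ.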